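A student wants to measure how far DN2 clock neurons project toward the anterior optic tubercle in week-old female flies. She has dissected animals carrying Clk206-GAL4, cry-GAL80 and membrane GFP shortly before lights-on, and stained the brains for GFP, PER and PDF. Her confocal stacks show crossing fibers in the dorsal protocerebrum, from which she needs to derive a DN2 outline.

A cell glows when GAL4 escapes repression, which can happen despite CRY expression. The image therefore sums DN2s and every unsilenced parent type, so each type remains a candidate until observed to lack GFP. In this genotype, expect s-LNvs and DN1as to persist. It follows that

provisional DN2 fibers = labeled fibers − known arbors of surviving types − inseparable overlaps.

Identify survivors in each brain by position, PER and PDF. Because subtraction can leave neighbors' branches behind, confirm endpoints with cleaner drivers. Mixed labeling can suggest tubercle entry, although DN2s stop short.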